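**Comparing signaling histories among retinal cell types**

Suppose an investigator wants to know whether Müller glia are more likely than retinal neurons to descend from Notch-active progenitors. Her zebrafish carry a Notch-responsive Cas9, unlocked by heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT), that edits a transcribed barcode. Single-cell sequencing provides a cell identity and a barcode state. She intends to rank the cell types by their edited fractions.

The customary induction is one shock, or a few spaced far apart. This leaves most barcodes unedited, probably because CreERT2 is too transient to unlock most cells. The ranking may then reflect recombination as much as signaling. Frequent pulsing in continuous drug can raise editing roughly fourfold with little cost to survival.

Heat embryos to 37°C for 35 minutes at 8 hours post-fertilization, then hold them in 10 µM 4-OHT at 28.5°C. At 24 hours, place them singly in PCR tubes with 100 µl of that solution. Apply 16 thermocycler rounds of 37°C for 25 minutes and 28.5°C for 45, leaving the lid unheated and renewing the drug after round four. At about 48 hours, give four further hours of drug in dishes, then wash.

Deletions become larger, so preserve short amplicons and report unmappable barcodes for each cell type. Support for this schedule is limited and comes from brain tissue. Before ranking retinal populations, check editing and six-day survival against once-shocked siblings, and confirm that drug-free cycled siblings remain unedited.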